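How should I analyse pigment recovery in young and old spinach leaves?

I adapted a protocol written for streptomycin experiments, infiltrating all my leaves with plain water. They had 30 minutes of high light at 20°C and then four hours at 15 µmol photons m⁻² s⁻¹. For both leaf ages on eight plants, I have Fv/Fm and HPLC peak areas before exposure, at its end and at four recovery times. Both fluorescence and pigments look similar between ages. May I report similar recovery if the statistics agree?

Yes, the ordinary comparison is appropriate. Protocols like this need extra care when leaves actually receive streptomycin. The drug blocks photosystem II repair and can slow zeaxanthin epoxidation, apparently indirectly, even when Fv/Fm matches the controls. Treated leaves then cannot be assumed to show normal pigment recovery. All of yours received plain water, so that concern does not apply, and you can proceed as follows.

1. Convert the peak areas into molar amounts of violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z), using the calibration factor for each pigment.

2. Calculate each sample's de-epoxidation state as DEPS = 100 × (Z + 0.5A)/(V + A + Z). This ratio lets you compare ages even if their total xanthophyll pools differ.

3. Plot DEPS against time for each age, showing the individual plants. Check the starting values and the peaks, since a leaf that peaks higher can finish higher without having slower epoxidation.

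4. Summarise recovery for each age on each plant. Use a rate constant if an exponential describes the decline well. Otherwise, use the fall in DEPS over the same fixed interval for all leaves.

5. Subtract the young-leaf value from the old-leaf value within each plant. Calculate the mean of those eight differences and its 95% confidence interval, which is the mean ± 2.365 × SD/√8.

6. Compare that interval with the smallest difference you would consider biologically meaningful. This matters most for your claim, because a nonsignificant test with a wide interval does not establish similarity.

7. Analyse Fv/Fm with the same pairing and show it in a separate panel.

If the intervals exclude meaningful differences, report that young and old leaves had similar xanthophyll cycle and photosystem II recovery under these conditions. The measurements you already have are the right ones for that conclusion.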